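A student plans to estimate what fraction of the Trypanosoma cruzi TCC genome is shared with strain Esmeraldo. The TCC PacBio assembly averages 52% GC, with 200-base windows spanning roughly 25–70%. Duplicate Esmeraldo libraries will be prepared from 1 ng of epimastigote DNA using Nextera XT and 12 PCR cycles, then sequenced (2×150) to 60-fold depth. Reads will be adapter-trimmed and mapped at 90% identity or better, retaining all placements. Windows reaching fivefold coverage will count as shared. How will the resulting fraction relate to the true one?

I'll follow a stretch of Esmeraldo DNA that TCC also carries and see whether it gets counted. In the extract it competes with kinetoplast DNA, so nominal 60-fold depth may be roughly 45–50-fold on the nuclear genome. That alone is harmless, since falling below fivefold still takes about a tenfold loss.

Next it must be tagmented, amplified and recovered on beads. The transposase has sequence preferences, short fragments are lost in cleanup, and twelve PCR cycles compound differences in amplification. Nextera XT is particularly poor at recovering AT-rich DNA. Near 52% GC I have ample margin, but at 25–30% a roughly tenfold depletion is plausible, enough to cross the cutoff. The GC-rich end should suffer less. Fragments extending from ordinary flanks will rescue some isolated windows, but not longer AT-rich tracts. Both libraries will lose the same regions, so their agreement won't expose this. Because these windows are the tail of the distribution, I'd roughly estimate a loss of a few percent of the genome at most.

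Surviving reads are then trimmed and mapped. Keeping all placements prevents repeats from being discarded, but lets one read support several loci. TCC is a hybrid whose haplotypes generally differ by less than 10%, so Esmeraldo reads will cover much of both. That is legitimate if shared means having a similar sequence somewhere in Esmeraldo, but would greatly overstate Esmeraldo-like ancestry.

Taking shared to mean present at 90% identity or better, I expect a modest underestimate, with falsely absent windows concentrated in AT-rich sequence. The apparently TCC-specific remainder could be inflated proportionally much more. I'd use a PCR-free, mechanically sheared library, or at least plot depth against GC and treat depleted GC classes as unscorable. Running TCC DNA through the same workflow would measure the dropout directly.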